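A plant receptor rebuilt to recognise the chemical mandipropamid still answers weakly to its original hormone, probably because its pocket keeps some affinity. At high doses, the hormone therefore trips a switch that is supposed to ignore it. More generally, the selectivity intended by a designer may exceed the selectivity achieved.

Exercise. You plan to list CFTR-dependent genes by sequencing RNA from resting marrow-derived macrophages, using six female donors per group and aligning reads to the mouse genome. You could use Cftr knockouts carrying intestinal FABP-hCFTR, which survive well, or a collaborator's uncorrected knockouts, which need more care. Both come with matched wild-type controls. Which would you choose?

Solution. The first option trusts an engineered part to act only where intended. The receptor is supposed to ignore a hormone, and this promoter is supposed to stay quiet in macrophages. Any activity there could make the groups more alike and drop real CFTR-dependent genes from your list.

These macrophages in fact express human CFTR RNA at about the wild-type mouse level, for unknown reasons. Functional rescue is unproven, but a normal profile would not show that CFTR is dispensable. Unlike hormone cross-talk, this problem offers no dose to lower. Choose the uncorrected knockouts, and verify the differentiated cells before sequencing, with RT-PCR for each species' transcript and an antibody that detects both proteins.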